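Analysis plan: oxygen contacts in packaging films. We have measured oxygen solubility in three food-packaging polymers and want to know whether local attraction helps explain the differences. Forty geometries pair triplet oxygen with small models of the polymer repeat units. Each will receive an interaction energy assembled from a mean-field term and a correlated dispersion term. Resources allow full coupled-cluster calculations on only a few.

A hasty analysis would assume that, because dispersion requires restricted orbitals, the mean-field energy must use them too. These are separate choices, and restricted energies offer no general gain in accuracy.

We will report HFLD energies as the counterpoise-corrected unrestricted Hartree–Fock (UHF) interaction plus dispersion from quasi-restricted orbitals. Poor unrestricted MP2 performance will not alter this choice, since it does not predict HFLD errors. We will record ⟨S²⟩ for oxygen and every complex. Only a substantial departure from 2, provisionally 0.2, will prompt additional restricted totals, which we will check against CCSD(T).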